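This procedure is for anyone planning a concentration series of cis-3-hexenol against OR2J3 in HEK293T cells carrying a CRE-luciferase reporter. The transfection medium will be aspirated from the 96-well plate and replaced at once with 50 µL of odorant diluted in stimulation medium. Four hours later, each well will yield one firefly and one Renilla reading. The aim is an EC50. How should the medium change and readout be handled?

Taking medium away weakens the response when cells are left under a thin layer during a live vapor recording. Here they immediately receive a full volume with the odorant already dissolved in it, so the ordinary medium change is appropriate.

1. Prepare all dilutions and a vehicle control beforehand, so that emptied wells are never kept waiting.
2. Aspirate a few columns at a time with the tip against the wall, because HEK293T cells detach easily.
3. Refill straight away with 50 µL of the appropriate solution. Give vehicle wells the same amount, so that only the odorant concentration varies.
4. Cover the plate and incubate for four hours, which allows luciferase to accumulate.
5. Develop and read both luciferases according to the kit instructions. Divide firefly by Renilla to allow for differences in transfection and cell number.
6. Subtract the mean vehicle ratio to remove basal activity, fit a sigmoidal curve against log concentration, and take its midpoint as the EC50.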